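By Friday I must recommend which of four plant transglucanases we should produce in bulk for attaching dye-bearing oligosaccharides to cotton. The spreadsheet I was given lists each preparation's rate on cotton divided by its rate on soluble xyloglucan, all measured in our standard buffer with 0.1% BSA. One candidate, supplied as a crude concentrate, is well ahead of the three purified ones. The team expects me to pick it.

My recommendation is only as good as those cotton rates. With so little BSA, enzyme may lodge on fibres and meet few chains, while the xyloglucan rate stays intact. The crude candidate could be winning because its other proteins cover the cotton. Around 3% BSA might reorder the list.

Before choosing, I will assay all four on both donors with 0, 0.1, 0.5, 1, 3, 5 and 10% (w/v) BSA, always wetting 20 mg of cotton with 20 µl. Gains restricted to cotton would implicate its surface, while shared gains would suggest stabilisation.

The evidence for this behaviour is narrow, so each candidate needs its own retention test across the series. That means a humid night on cotton without acceptor, six hours of elution, and a xyloglucan assay. Recovery is eluate activity over that of enzyme processed identically without cotton. Better recovery with more BSA would support adsorption.

I will rank candidates where each first approaches maximal cotton activity, listing the doses. If production cannot include that much protein, the finalists must also be compared under production conditions.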